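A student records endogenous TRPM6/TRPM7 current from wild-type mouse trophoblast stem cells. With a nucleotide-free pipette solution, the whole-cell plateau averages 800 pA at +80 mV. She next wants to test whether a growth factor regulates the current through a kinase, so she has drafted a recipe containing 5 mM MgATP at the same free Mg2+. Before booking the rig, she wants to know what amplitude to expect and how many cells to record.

**1. What plateau will her recipe give?**

It will give about 250 pA. Overexpressed TRPM6/TRPM7 heteromers are reportedly insensitive to MgATP, which would suggest 800 pA, but native TRPM6 only raises the IC50 from about 1.5 to 3.2 mM. She should use I = I0 / (1 + ([MgATP]/3.2)^1.8), with I0 as the nucleotide-free amplitude and MgATP in mM. Roughly 30% survives at 5 mM. Matching free Mg2+ is necessary but does not prevent this loss, because the two inhibit separately.

**2. Which concentration would suit her purpose better?**

She should start at 1–2 mM, which leaves about 90–70%, or 710–560 pA. The curve cannot tell her what the kinase needs, so she must confirm signalling with a positive control.

**3. How should she set the number of cells?**

She should interleave nucleotide-free and candidate solutions, measuring at +80 mV around 400 seconds. If the ratio misses the prediction, she should titrate MgATP and refit. Cell numbers then come from the amplitude and variance in the final solution, since leak and noise matter more when currents shrink.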